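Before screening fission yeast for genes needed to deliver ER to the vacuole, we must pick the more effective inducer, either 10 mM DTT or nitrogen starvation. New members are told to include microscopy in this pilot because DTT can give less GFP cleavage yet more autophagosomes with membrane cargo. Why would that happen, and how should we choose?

The cause is unsettled: DTT may partly inhibit vacuolar proteases or slow autophagosome fusion. It can reverse the two rankings in fission yeast, according to one comparison whose strains and schedules differed.

1. Mark vacuoles with Cpy1-mCherry, because delivery is informative under either explanation.
2. Image and blot the same wild-type cultures at 12 and 24 hours, so the readouts are comparable.
3. Compare them, since reduced cleavage with preserved vacuolar GFP suggests impaired proteolysis, while reductions in both mean lower delivery.
4. Try the inducer with greater vacuolar delivery first, because the screen targets that process.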